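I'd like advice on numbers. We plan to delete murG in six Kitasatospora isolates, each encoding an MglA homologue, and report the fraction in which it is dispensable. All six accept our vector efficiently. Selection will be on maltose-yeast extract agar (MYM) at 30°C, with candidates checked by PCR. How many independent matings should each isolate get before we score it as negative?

Uneven DNA uptake would normally be the first objection to this survey, but all your isolates take the vector well. My concern is that every replicate passes through the same recovery conditions. Repetition protects against bad luck, but if those conditions stop a viable mutant from getting established, it just makes the wrong answer more convincing.

In K. viridifaciens, MYM fails to yield murG deletions even though it supports their normal growth once they have been isolated on high-sucrose LPMA. Why is unknown, and your isolates may differ. If any behave similarly, however, your fraction will be too low.

There are no recovery frequencies from which to calculate a sufficient number, so spend your effort on a second medium first. Start with perhaps three matings per isolate, dividing each between MYM and LPMA with 20% sucrose, and include a dispensable gene deletion on both. Hold the plates for two weeks, and keep each arm on its own medium through the second crossover. Transfer PCR-confirmed LPMA mutants promptly to MYM, scoring murG as dispensable if they grow as hyphae. Count confirmed hyphal deletions from the MYM arm as dispensable too, list separately any mutants that grow only on LPMA, and report isolates with no deletion as "not recovered on either medium".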